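Can a protein sit on DNA and leave no trace? One mapping method links it to a nuclease and records where the DNA is cut. With too short a linker, the cuts can vanish, probably because the nuclease is held out of range. A reporter with needs of its own gives false negatives whenever those needs go unmet.

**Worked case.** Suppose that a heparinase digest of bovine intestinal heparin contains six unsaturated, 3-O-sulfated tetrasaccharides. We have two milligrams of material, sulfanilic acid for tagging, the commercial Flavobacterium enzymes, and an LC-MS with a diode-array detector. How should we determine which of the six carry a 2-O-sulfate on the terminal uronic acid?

One tempting reporter is Δ4,5-glycuronidase, which that sulfate blocks. Yet it too reports indirectly, through cutting. A free 2-OH corresponds to the bound protein, and a favourable neighbouring sugar to an adequate linker. The enzyme prefers 6-O-sulfated glucosamine, which is relatively scarce in this heparin, and that probably accounts for some missed cuts. Counting survivors would exaggerate 2-O-sulfation.

In fact, more than half of such tetrasaccharides with a free 2-OH may resist, although that estimate is rough. Resistance therefore assigns nothing. A linker can be redesigned, but our analytes cannot, so we choose Δ4,5 2-O-sulfatase.

Reserve some digest before tagging. Dilute 100 µL of tagged digest threefold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits, and leave it for 24 hours at room temperature. Relative to an untreated aliquot, a 2-O-sulfated peak shrinks while a product 79.96 Da lighter grows at another retention time. Confirm, against standards of both types, that the untagged compound's maximum near 232 nm is shifted about 2 nm lower.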